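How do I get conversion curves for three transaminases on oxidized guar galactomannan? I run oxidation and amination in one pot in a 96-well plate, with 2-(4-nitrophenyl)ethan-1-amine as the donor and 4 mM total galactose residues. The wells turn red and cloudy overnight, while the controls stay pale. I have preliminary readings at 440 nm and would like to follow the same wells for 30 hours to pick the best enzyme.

Best answer: Rerun the plate sealed and upside down. The red material is a precipitate, and its opaque suspension is only semi-quantitative. Shaken against adhesive film, it collects as a transparent layer that you can measure.

1. Prepare quadruplicate 200 µL reactions in a clear plate, with your acceptor, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL transaminase in 50 mM HEPES, pH 7.5. Include blanks and 0.1–1.0 mM pyruvate standards, handled identically.
2. Seal tightly with optically clear adhesive PCR film and read a baseline.
3. Shake film side down at 37 °C and 600 rpm, with liquid touching the adhesive.
4. At each time point, turn the plate upright and read through the attached film at 440 nm, averaging nine positions per well. Invert it again. Never replace the film, because it holds your accumulated signal.
5. Let the standards finish reacting, which takes about 24 hours, and confirm depletion by HPLC if possible. Fit a line to their blank-corrected absorbances.
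6. Calculate product (mM) = (blank-corrected absorbance − intercept) / slope, and conversion (%) = 100 × product / initial acceptor concentration. State whether you count all oxidizable residues or only oxidized ones, since these can differ about twofold.

The response is quantitative up to 1.0 mM, or 25% of your galactose. Beyond that, use less volume per film area and recalibrate.

Your polymer may gel and trap color. At the end, peel off the film, rinse it with water, stick it on a clean plate, and read film and leftover liquid separately. If much color stays behind, lower the oxidase until yield starts falling.

Compare whole curves, since a fast enzyme may inactivate early. Check linearity and leakage with any new film, and standard stability beyond 36 hours. The signal reflects donor consumption and has little independent validation on polymers, so confirm important yields by direct product analysis.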